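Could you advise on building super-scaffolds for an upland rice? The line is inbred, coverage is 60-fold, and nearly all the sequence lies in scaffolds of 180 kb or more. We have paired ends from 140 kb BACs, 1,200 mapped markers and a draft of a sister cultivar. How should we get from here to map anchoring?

With links read only at their ends, I first compare their reach with the pieces being joined. A link several pieces long jumps over neighbors, which can then form separate chains, each recording the others' sequence as gaps. That inflates rice assemblies with 30 kb scaffolds, even when BAC ends are dense, and calls for shorter-range joins first, such as order borrowed from a relative.

Your scaffolds, however, are longer than your inserts. A 140 kb clone cannot jump a 180 kb scaffold, so you have no need of the sister cultivar. Go straight to the BAC pairs, require two supporting pairs per join, and anchor the result to your markers.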